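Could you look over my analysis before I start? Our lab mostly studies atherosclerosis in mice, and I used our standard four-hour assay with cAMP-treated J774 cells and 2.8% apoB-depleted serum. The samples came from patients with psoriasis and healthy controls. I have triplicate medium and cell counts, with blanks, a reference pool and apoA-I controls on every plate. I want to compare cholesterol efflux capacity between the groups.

A rushed review might dismiss your readings as containing almost no ABCA1 signal and send you back to repeat everything. That concern arises with apoB-depleted mouse serum, where ABCA1 may account for only about a tenth of total efflux. Your samples are human, so a substantial contribution is expected, and the standard analysis suits your question.

First, confirm that the apoA-I controls behaved normally. For each well, divide medium counts by the sum of medium and cell counts, multiply by 100, and subtract the serum-free blank. Average each person's triplicates, then divide by that plate's reference pool value to reduce variation between plates.

Next, compare patients with controls, using one value per person. A regression can accommodate covariates chosen in advance, such as age and sex. Give the group difference with its confidence interval.

Call the outcome total cholesterol efflux capacity from cAMP-treated cells. You would need matching untreated wells only if you later wanted to attribute a group difference specifically to ABCA1.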